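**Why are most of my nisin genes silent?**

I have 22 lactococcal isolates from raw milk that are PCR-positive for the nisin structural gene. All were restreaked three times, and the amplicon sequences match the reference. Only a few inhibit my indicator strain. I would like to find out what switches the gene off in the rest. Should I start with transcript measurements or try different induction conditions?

**Best answer**

First find out whether the inactive isolates have a gene to switch off. Endpoint PCR can detect template a thousand to millions of times below carrier levels, and such traces can survive five single-colony passages. Sanger sequencing identifies the template without showing that it belongs to your isolate.

Extract DNA from early purified cultures. Run replicate qPCRs for the nisin gene and single-copy *tuf* with equal DNA inputs, including a verified carrier, a noncarrier and an extraction blank. Check melting curves, and obtain each assay's E = 10^(−1/slope) from Cq plotted against log10 template amount. Then calculate:

R = E_target^ΔCq_target / E_tuf^ΔCq_tuf

Each ΔCq is the carrier's Cq minus the isolate's.

Study expression only in isolates with carrier-level abundance, meaning R near 1. Values around 0.001 or lower are trace signals, so those isolates need no regulatory explanation. For intermediate values, test several separate colonies.

These boundaries rest on limited evidence. Check them by sequencing representative genomes, where a carried gene should have recognizable flanks and at least roughly chromosomal depth.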